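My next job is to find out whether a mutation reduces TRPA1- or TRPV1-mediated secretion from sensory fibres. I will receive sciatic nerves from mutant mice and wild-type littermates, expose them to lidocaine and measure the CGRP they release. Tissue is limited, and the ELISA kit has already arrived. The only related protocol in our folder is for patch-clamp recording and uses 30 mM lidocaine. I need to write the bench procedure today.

A quick run at 30 mM could declare the mutant normal even if both channels were dead. Wild-type nerves release less CGRP at 30 mM than at 10 mM, while nerves lacking the channels release more, through a separate route that draws partly on internal calcium stores. The groups end up looking alike. At 10 mM, losing either channel removes over 90% of release, so all my scarce tissue should go there.

1. I will gas synthetic interstitial fluid (SIF) containing 1.5 mM calcium with carbogen.
2. I will make 10 mM lidocaine hydrochloride in SIF, using 2.89 mg/mL of monohydrate or 2.71 mg/mL of anhydrous salt, and confirm pH 7.4. Undiluted clinical 1% solution is unsuitable because it is about 37 mM.
3. I will wash the nerves in SIF for 30 minutes at 32°C.
4. Keeping that temperature, I will give each nerve five minutes each in SIF, fresh SIF, lidocaine and SIF again, saving every fraction. Each nerve gets one stimulus because responses can desensitise.
5. I will measure CGRP by ELISA, subtract fraction two from fraction three, and compare genotypes with a Mann–Whitney test.

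Wild types should respond strongly, and partial impairment should give a partial reduction. Near-total loss will not tell me whether one channel or both have failed, since their contributions do not add.

If tissue is left over, I will confirm that the stimulus fails in double-knockout nerves or in calcium-free SIF. Release that persists without external calcium would suggest a route other than influx.

The evidence covers only two concentrations and five-minute exposures, so I cannot call 10 mM the optimum or say where the second route begins. I would judge any other concentration by how much of its release requires the channels.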